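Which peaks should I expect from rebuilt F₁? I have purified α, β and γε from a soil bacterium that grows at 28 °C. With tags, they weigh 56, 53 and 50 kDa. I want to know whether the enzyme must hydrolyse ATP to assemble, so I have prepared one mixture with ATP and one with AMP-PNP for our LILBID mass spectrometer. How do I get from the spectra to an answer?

Add ADP and ATPγS before you measure. AMP-PNP can leave you with nothing beyond α₂β₂γε even when hydrolysis is unnecessary, apparently because incorporating the third αβ pair is especially sensitive to small changes at the nucleotide site. Your two tubes could therefore suggest a requirement that does not exist.

1. Set up five parallel mixtures containing ATP, ADP, ATPγS, AMP-PNP or no nucleotide. Combine α, β and γε at 3:3:1, use 2 mM nucleotide and 2 mM MgCl₂, and incubate for one hour at 4 °C.

2. Calculate M(n) = M(γε) + n[M(α) + M(β)]. Your complexes with one, two and three pairs should weigh 159, 268 and 377 kDa. Mark M/z for charges one to five, and repeat without ε, which detaches easily.

3. Keep magnesium and each sample's nucleotide in the ammonium acetate buffer, and desorb gently. Diluting these additives gives sharper peaks but breaks up the complexes.

4. Identify the largest species in each tube separately. Provisionally expect three pairs with ATP, ADP and ATPγS, and two with AMP-PNP. A missing 377 kDa species counts only if the ATP sample shows it at identical settings. Finding αβ dimers does not establish that rings form.

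5. Check absent species by size-exclusion chromatography, since weak dimers can survive a column yet almost disappear from spectra. You can also add δ, which appears to bind only finished rings.

6. Compare ATPase activity with cell-assembled F₁. Rebuilt material can be a hundredfold less active or worse despite correct stoichiometry, although partial assembly makes that comparison approximate.

Full rings with ADP would show that ATP hydrolysis is dispensable, whatever AMP-PNP does. Their absence with AMP-PNP could mean either failed closure or a fragile ring. The evidence for this effect is narrow and results differ between labs, so let your five tubes decide for your enzyme.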